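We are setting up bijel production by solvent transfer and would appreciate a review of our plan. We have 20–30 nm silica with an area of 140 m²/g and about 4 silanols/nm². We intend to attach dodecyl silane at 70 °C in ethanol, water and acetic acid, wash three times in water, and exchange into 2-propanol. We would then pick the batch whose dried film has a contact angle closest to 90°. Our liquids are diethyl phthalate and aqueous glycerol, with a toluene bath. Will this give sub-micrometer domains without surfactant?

Your plan needs a pH adjustment between washing and solvent exchange. Without it, the silica leaves water near pH 3, and domains are likely to be about an order of magnitude too large. More ionized particles give finer networks here, despite the expectation that charge hinders adsorption. Dried-film contact angles scarcely reveal the difference.

1. Graft two batches with 0.12 and 0.16 mmol of silane per gram, targeting 13% and 17%, and wash as planned.
2. Add 0.1 M NaOH to aqueous portions of each until they read pH 7 or 8. Take care, as silica dissolves beyond pH 10.
3. Pellet and redisperse twice in 2-propanol to reach 30–40 wt%. Confirm that the particles remain dispersed and that their mobility is modestly more negative than without adjustment.
4. Mix about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, incorporating 16 wt% particles, and extrude into toluene.
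5. Select by confocal pore size across the entire radius, looking first at 13% with pH 8 and 17% with pH 7.

These settings rest on one silica and liquid system, so rescreen if yours differs.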